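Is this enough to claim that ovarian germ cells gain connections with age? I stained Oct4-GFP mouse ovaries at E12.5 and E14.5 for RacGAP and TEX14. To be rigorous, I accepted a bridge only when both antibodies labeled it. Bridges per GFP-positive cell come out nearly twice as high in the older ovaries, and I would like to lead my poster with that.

Your rule requires TEX14 at E12.5, when only about half of bridges have acquired it. By E14.5 roughly 90% have, so maturation alone could produce your increase. Hide TEX14 and recount all RacGAP rings or bars joining two germ cells, checking in three dimensions to exclude midbodies and remnants. Divide by the germ cells in that volume and compare ages. Then report the fraction with any TEX14 separately, as maturity. The expected fractions rest on little data, so measure your own at both ages.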